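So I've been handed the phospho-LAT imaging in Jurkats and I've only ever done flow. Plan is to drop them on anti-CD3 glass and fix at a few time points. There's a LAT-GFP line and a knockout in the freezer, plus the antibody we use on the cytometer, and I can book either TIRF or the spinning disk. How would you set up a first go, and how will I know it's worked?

I'd use TIRF, which isolates the contact where LAT clusters form. Start with parental Jurkats and the knockout, plus LAT-GFP to check colocalisation. Spinning disk is better if you later want intracellular pools.

Coat #1.5 glass chambers with 10 µg/ml OKT3 or UCHT1 overnight at 4°C, then wash. Use poly-L-lysine alone as your baseline, though it can activate cells slightly. Add about 100,000 cells per well of an eight-well chamber in a small volume at 37°C. Fix at 2, 5 and 10 minutes by gently adding an equal volume of warm 8% formaldehyde for 15 minutes.

Permeabilise in 0.1% Triton for five minutes, block in 3% BSA and stain overnight at 4°C, trying your flow antibody at 1:50 and 1:200. Alexa 647 is ideal, whereas PE bleaches quickly. If your antibody is mouse, use a direct conjugate, because an anti-mouse secondary will also bind the anti-CD3 coating.

It has worked if cells spread and show phospho-LAT puncta at 2 to 5 minutes that overlap LAT-GFP clusters, are weaker on poly-L-lysine and are absent in the knockout at identical settings. If neither spreading nor GFP clusters appear, check the coating and surface CD3. If GFP clusters form without staining, try your flow protocol's fixation and permeabilisation, then an imaging-validated antibody.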